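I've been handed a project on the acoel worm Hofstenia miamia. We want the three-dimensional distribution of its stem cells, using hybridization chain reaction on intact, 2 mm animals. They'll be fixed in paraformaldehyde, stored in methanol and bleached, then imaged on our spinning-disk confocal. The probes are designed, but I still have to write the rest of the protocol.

Every label has to travel through other tissue to reach an inner cell. Anything lying across a delivery route can make the far side look empty. I'm reminded of culture inserts, which can hide lipid transfer between cells, possibly because their pores stop the larger carriers.

Here the worm's own outer layers could be the sieve. I'd then draw a hollow shell of stem cells, whether or not the animal has one.

For acoels that's only a suspicion, but planarians give me a starting point. In them, DEEP-Clear S1 makes labeling both deeper and brighter, even after bleaching, though the mechanism is unsettled. Proteinase K mostly improves depth and contributes nothing on top of S1. I'll try S1 for 30 minutes at 37°C after the bleach, beside digested and untreated groups. All will get room-temperature probe washes, worth about threefold in planarians over 37°C, and Fluoromount-G, since Scale S4 kills the signal. I'll include a no-probe control and choose by plotting cell intensity against depth at fixed settings.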